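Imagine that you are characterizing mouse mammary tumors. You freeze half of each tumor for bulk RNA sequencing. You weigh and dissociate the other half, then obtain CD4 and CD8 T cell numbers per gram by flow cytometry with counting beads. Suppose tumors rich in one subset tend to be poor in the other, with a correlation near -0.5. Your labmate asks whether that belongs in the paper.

Yes, it does, and I want you to see why. There is a setting in which that number should stop you. If you infer both subsets from bulk expression using least squares on a linear scale, the references look so much alike that a few huge tumor transcripts can decide which gets the credit. At -0.3 or below, you would collect each tumor's highest signature gene, drop that whole set everywhere, and refit until the correlation rose above the threshold.

But where did our numbers come from? The cytometer classified cells one at a time. The sequencing played no part, so no transcript had a residual to dominate. And the beads gave us cells per gram. Had we used percentages of T cells, the two subsets would have opposed each other almost by arithmetic.

So do what you would normally do. Review the gates, compensation, and viability, draw the scatterplot, and give the correlation with a confidence interval, treating each mouse as one observation. Keep both subsets, and report the inverse relationship you measured.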